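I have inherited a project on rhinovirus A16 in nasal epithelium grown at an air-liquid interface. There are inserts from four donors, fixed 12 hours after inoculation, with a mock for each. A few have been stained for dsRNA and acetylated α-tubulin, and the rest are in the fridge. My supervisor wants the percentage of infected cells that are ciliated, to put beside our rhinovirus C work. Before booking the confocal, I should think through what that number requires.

Counting tufts assumes that infection leaves them alone. With rhinovirus C, ciliated cells can lose apical acetylated tubulin by 12 hours while keeping the lineage transcription factor FOXJ1. If A16 does likewise, I would call damaged ciliated cells non-ciliated. So I need FOXJ1 for identity, with cilia as a separate observation.

1. I will stain spare inserts for dsRNA (J2, IgG2a, 1:1000), FOXJ1 (2A5, IgG1, 1:200) and nuclei. Two mouse primaries mean isotype-specific secondaries, and directly conjugated anti-acetylated tubulin goes on last.
2. I will set each donor's FOXJ1 threshold by comparing tufted and untufted cells in the mock.
3. I will image the full depth in steps of 1 µm or less and trace each dsRNA signal to its nucleus in orthogonal views. It may form a peripheral ring with the nucleus pushed upward.
4. I will call every FOXJ1-positive cell ciliated and note its tubulin as apical, dispersed or absent.
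5. Cells with neither FOXJ1 nor a tuft will be non-ciliated. Clear tufts without FOXJ1 will count as ciliated, with a flag. Untraceable cells get their own list.
6. For each donor, I will divide ciliated infected cells by all scorable infected cells, then repeat using tufts alone to see what that misses.

Immature cells also express FOXJ1, so I need the share of FOXJ1-positive cells without tufts among infected cells, uninfected neighbors and mocks. An excess in infected cells, especially with dispersed tubulin, would suggest damage.

I cannot assume this carries over to A16. The evidence is thin even for rhinovirus C, and labs disagree. I will check FOXJ1 intensity against the mocks and distrust the marker if many infected cells have tufts without it. My report should also say that shed cells go uncounted and that missing staining does not prove cilia fell off.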